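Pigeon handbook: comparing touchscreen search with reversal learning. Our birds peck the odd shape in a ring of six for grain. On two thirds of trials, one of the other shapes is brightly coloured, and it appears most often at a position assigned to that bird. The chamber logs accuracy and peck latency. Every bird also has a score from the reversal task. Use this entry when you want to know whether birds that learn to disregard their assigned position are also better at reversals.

1. Export the trials without a coloured shape along with the others. A bird that is barely distracted has little time to save by learning, and you need these trials to tell it from a poor learner.

2. Calculate two differences from mean correct latencies. Suppression, S, is rare position minus assigned position. Capture, C, is rare position minus no distractor. Give each score its own rare-position trials, since a shared mean correlates their errors.

3. Estimate reliability for S, C and the reversal score, Y. Split trials randomly within conditions several thousand times, correlate the halves and correct with 2r/(1+r). A single split can be lucky.

4. Plot each bird's odd-trial score against its even-trial score, and plot one session against another. Flag squared robust distances above 13.8, using the minimum covariance determinant, and recalculate reliability without those birds. A handful of unusual animals can supply nearly all the apparent consistency. Record both estimates, as their behaviour may be real.

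5. Report the raw correlation and the correlation controlling for capture, each with an interval. The latter is (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. This step is essential because anything related to distractibility can otherwise appear related to learning.

6. Where possible, fit all three conditions and Y hierarchically with correlated bird effects, applying that formula to each posterior draw. Adjusting for a noisy C removes only part of its influence.

7. Rerun the correlations without flagged birds. Credit learning only when the relationship withstands both this and the adjustment. If controlling for C removes it, write that learning and distractibility could not be separated.

8. Before interpreting a null, calculate √(reliability of S × reliability of Y). This caps the expected correlation, so a value near zero means the null tells you nothing.

This advice rests mainly on one human search task, so inspect rSC and the reliabilities in every flock.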